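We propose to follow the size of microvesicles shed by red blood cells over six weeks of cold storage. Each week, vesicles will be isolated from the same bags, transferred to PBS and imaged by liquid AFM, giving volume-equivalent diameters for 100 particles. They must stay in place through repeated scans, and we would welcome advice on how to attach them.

Review. Donor variation need not trouble you, because each bag is compared with itself. The open choice of attachment matters more, as it puts a yielding object in contact with an adhesive wall. Such contact can spread the object, rupture it or favour one size over another, and only spreading is covered by a volume calculation.

Your microvesicles are membrane sacs, so I suspect that a poor surface would undercount the large ones. A real increase in size during storage could then go unseen.

The best guide is limited experience with exosomes. EDC/NHS on a carboxyl/methyl gold monolayer looks mild, but probably pulls their membranes flat, and roughly halves their volume-equivalent diameter, possibly through breakage or selective capture. Poly-L-lysine/glutaraldehyde on mica captures more and keeps them taller. I would therefore specify fresh mica, 0.01% poly-L-lysine, 0.2% glutaraldehyde and then vesicles, each for 30 minutes followed by a PBS rinse. Red-cell vesicles may behave differently, so compare an early and a late sample with cryo-electron microscopy. If large vesicles are missing from the AFM images, try another surface instead of another correction.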